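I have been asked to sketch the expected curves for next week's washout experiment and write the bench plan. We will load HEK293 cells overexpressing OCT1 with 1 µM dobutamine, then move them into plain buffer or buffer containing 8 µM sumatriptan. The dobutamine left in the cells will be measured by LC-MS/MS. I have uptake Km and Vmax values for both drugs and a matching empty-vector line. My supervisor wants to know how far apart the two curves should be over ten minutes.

My first instinct is to assume trans-stimulation and scale it by occupancy, S/(Km + S). That is under 20% here, suggesting slightly faster washout. But uptake constants do not describe the inner face, where accumulated sumatriptan might block export. I should draw the sumatriptan curve above buffer, with roughly double the retention from two minutes onward. The evidence is narrow and the inhibition site unproven, so I will check.

1. I will estimate internal sumatriptan as Vmax × S/(Km + S), multiplied by time and divided by cell water. An illustrative influx of 240 pmol/min/mg into an assumed 6 µL/mg gives up to 40 µM within a minute.

2. I will measure uptake with 2 µM probe and 20 µM partner, then swap roles, since interactions can be asymmetric. Percent inhibition is 100 × [1 − (treated − empty vector)/(untreated − empty vector)]. Finding no inhibition would not rule out a large efflux effect.

3. I will keep values outside 0 to 100%. Reproducibly negative values mean enhanced accumulation, which I will confirm across roughly 0.3 to 50 µM of both drugs. Values above 100% may indicate stimulated efflux.

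4. The deciding test is efflux itself. I will preload for 60 minutes, wash twice, add buffer with or without sumatriptan, and report treated-to-buffer retention ratios at 2, 5 and 10 minutes.

5. I also need time-zero and sub-minute samples. With equal loading, a twofold gap at two minutes means controls have already lost at least half their dobutamine. Single-exponential decay gives ln(ratio) = (k_buffer − k_treated) × t, so a jump followed by a plateau needs another model.

6. I will repeat efflux in empty-vector cells and measure intracellular sumatriptan, since direct uptake can reveal a substrate that counterflow misses. The gap should shrink if our expression is low or passive diffusion dominates.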